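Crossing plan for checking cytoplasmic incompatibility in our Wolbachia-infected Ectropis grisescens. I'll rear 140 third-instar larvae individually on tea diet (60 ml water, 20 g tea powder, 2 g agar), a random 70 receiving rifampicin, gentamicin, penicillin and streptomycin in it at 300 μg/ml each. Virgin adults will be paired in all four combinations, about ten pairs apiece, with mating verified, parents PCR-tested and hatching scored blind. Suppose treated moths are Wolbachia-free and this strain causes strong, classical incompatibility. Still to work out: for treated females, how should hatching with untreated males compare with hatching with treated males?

Classical incompatibility kills embryos when sperm from an infected male fertilizes an egg lacking Wolbachia to rescue it. Treated females lay uninfected eggs, so untreated males are incompatible with them, while treated males are compatible.

Could four antibiotics depress hatching on their own, through toxicity or loss of gut bacteria? They might, but the females in both crosses received the same treatment, so any harm to their eggs is shared. Only the males differ, and drug damage to sperm would lower hatching with treated males, narrowing the expected gap. Erasing it would take near sterility, which the cross of untreated females with treated males would expose. Scoring the proportion hatched after verified mating also separates this outcome from fewer eggs or failed pairings. About ten pairs per cross should be ample for a strong effect.

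Treated females should therefore show far lower hatching with untreated males, probably close to zero, than with treated males, where hatching should be substantial and broadly like that in the other two compatible crosses.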